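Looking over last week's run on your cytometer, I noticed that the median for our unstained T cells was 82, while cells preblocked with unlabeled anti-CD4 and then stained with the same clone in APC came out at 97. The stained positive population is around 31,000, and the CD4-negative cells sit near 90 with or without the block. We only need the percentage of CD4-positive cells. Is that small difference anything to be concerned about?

No, that difference is nothing to be concerned about, and you can use the run as it is. Your blocked sample is only 15 units above unstained, against a positive signal of about 31,000, so the block removed more than 99.9% of the staining.

A shift that small is expected from a trace of nonspecific binding, slight exchange of the blocking antibody for the labeled one, or ordinary variation between tubes. Your CD4-negative cells sit near 90 with or without the block, which also shows that background staining is negligible.

To get your percentage:

- Gate on lymphocytes and singlets, then on live and CD3-positive cells if you included those stains.
- Put the CD4 gate in the gap between the two populations in the stained, unblocked sample, probably around 1,000 to 3,000 on your scale. Its exact position should barely change the result.
- Apply the same gate across samples and state the parent population when you report the number.

There is no need to repeat the staining or adjust the cytometer.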